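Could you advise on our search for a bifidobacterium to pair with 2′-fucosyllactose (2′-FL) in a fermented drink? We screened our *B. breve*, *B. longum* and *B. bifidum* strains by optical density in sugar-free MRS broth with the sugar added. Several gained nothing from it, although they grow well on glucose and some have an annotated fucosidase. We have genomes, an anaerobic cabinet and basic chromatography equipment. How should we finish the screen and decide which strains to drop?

Keep them all for now, and mark the negatives "undetermined". A basal medium can hide oligosaccharide use. For example, *Clostridium perfringens* can look negative on 2′-FL in Reinforced Clostridial Medium yet consume it in yeast-Casitone medium. The cause is unknown and the evidence covers one species, so your strains need their own test. Glucose controls cannot settle the matter, because 2′-FL requires additional enzymes or transporters.

1. Run your MRS base beside yeast-Casitone medium, which is YCFA without fatty acids. It contains 10 g/L Casitone and 2.5 g/L yeast extract, plus bicarbonate, cysteine, salts, haemin and vitamins. Add 1% 2′-FL. Give each medium no-sugar, glucose and uninoculated controls, and include a known user.

2. Record growth for 48 hours to catch slow starters. Within each medium, subtract the area under the no-sugar curve from the area under the 2′-FL curve, and compare the difference with replicate scatter.

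3. Run every supernatant on thin-layer chromatography beside uninoculated medium and standards of 2′-FL, lactose and fucose. If both products accumulate, you have shown only cleavage. Fucose alone is consistent with consumption of the lactose portion.

4. Confirm fermentation by measuring acetate and lactate against the no-sugar cultures.

5. Before trying other media, search the negatives for an intact GH95 fucosidase gene. Check both for a secretion signal peptide and for a fucosyllactose transporter, including its binding protein. If GH95 comes with either, change the medium again. *B. breve* commonly has intracellular GH95, and strains lacking the transporter are not expected to grow alone on 2′-FL.

Call a strain a user when substrate loss accompanies extra growth or fermentation in any medium, stating which medium and how much. Write "use not detected", with the conditions, when 2′-FL stays intact across media while your known user consumes it. Those are the strains to drop.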